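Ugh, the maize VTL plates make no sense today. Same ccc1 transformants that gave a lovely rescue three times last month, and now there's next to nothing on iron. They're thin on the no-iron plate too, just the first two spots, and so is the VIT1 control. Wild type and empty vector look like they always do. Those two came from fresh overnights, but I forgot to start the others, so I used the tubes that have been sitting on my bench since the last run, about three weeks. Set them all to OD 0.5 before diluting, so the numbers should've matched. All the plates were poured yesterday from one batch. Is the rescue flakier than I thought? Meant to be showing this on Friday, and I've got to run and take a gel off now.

Your rescue is very probably fine, and the three-week-old cultures are the problem. Dead cells still count towards OD, so you spotted far fewer live ones than you thought. The giveaway is that both old cultures, including VIT1, are thin even without iron, while both fresh ones behave normally.

Once your gel is off:

1. Streak the VTL and VIT1 strains and both controls onto selective medium today, ideally from glycerol stocks. Colonies take two to three days at 30°C.

2. If Friday is too close for that, also start selective overnights of all four today, straight from the stocks or your newest plates. If the bench tubes are all you have, subculture those, twice if time allows.

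3. Next morning, dilute to about OD 0.2, grow for four to six hours, then match ODs and spot as usual. Yesterday's batch of plates should do. Spot by Tuesday for three days' growth, or Wednesday for two.

4. Check that all four grow evenly without iron before judging the rescue. If the revived strains are still thin, retransform.

If the repeat isn't ready, show last month's three experiments. Today's run failed its no-iron control, so it doesn't count against them.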